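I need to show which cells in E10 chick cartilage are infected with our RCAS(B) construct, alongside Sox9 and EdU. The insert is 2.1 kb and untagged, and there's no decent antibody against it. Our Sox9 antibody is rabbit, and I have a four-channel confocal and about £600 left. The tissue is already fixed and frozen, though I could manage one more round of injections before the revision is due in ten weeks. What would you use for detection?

I would stain the tissue you already have with chicken antiserum specific to the subgroup B envelope, gp85. Check availability and price now. The usual anti-Gag stain can mislabel cells, because even specific-pathogen-free embryos can make endogenous Gag in clone-like patches. Its frequency in cartilage is unknown, and negative flockmates or a negative opposite side cannot exclude it. The endogenous loci are subgroup E, so envelope distinguishes them.

Use DAPI, envelope in 488, your rabbit Sox9 in 568 and EdU in 647, scanned sequentially. This assumes the embryos received EdU before fixation. If not, inject again now and give a pulse of a few hours before harvest.

Permeabilise in 0.5% Triton for 20 minutes, do the click reaction, wash well and block in 5% serum. Apply both primaries overnight at 4°C, then use highly cross-adsorbed secondaries. Anti-B may not work in your tissue, so titrate it first on infected and uninjected sections. Include a secondary-only control, since anti-chicken IgY can bind the embryo's own IgY. The inexpensive mouse anti-Gag AMV-3C2 from DSHB, at about 1:5 for supernatant, helps here: any Gag-positive uninjected tissue should be envelope-negative. If Sox9 needs citrate retrieval, check that the envelope signal survives it and keep the heat gentle, as cartilage lifts off slides easily. If staining is weak only within the cartilage, try hyaluronidase for 30 minutes at 37°C.

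Envelope shows infection but does not prove insert expression, and 2.1 kb is close enough to the RCAS limit of roughly 2.4 kb that deletions can occur. I would therefore run an in situ for the insert on adjacent sections from a few embryos. A DIG probe made from your plasmid is cheap if the lab has the reagents, and the uninfected side will show any endogenous expression. Count cells in thin optical sections, scoring nuclei surrounded by envelope signal.

If the antiserum is unavailable or fails, use HCR RNA FISH against the B-specific regions of gp85, or against the insert if reviewers want its expression in the same cells, followed by the click reaction and Sox9 staining. Get a quote now, since it could take most of your budget. I would keep the spare injections for fresh tissue in case the RNA has degraded. Recloning with a tag would use much of your ten weeks, and adding GFP would exceed the vector's capacity.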